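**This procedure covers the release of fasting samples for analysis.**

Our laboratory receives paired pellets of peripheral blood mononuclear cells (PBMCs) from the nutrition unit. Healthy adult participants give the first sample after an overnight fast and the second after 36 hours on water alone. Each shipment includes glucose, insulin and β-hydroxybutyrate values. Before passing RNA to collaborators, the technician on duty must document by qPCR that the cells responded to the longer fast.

1. Read the species on the shipping form, because it determines the controls. Mouse PBMCs need Srebf1, Insig1 and Scd1, which decline with SREBP-1 repression, since a 24-hour fast reduces their Plin2 and does not clearly induce Cpt1a or Slc25a20. The nutrition unit's samples are human, so the standard panel is appropriate.

2. Amplify PLIN2, CPT1A and SLC25A20 with stable reference genes. Fatty acids released during fasting activate PPARα, and these targets should rise.

3. Place both visits on one plate so that run differences cannot mimic a response.

4. Subtract the mean reference Ct from each target Ct to correct for input. Take the 36-hour result minus the overnight result as ΔΔCt, and report 2^(−ΔΔCt). Expect values above one across the batch.

5. Look for lower glucose and insulin and higher β-hydroxybutyrate, because these establish fasting independently of RNA. Marker performance has been mixed between laboratories, so check this agreement in the first pairs from every new project.

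6. Release the batch when both checks pass. Describe the result as a bulk PBMC response, since shifts in cell populations may contribute.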